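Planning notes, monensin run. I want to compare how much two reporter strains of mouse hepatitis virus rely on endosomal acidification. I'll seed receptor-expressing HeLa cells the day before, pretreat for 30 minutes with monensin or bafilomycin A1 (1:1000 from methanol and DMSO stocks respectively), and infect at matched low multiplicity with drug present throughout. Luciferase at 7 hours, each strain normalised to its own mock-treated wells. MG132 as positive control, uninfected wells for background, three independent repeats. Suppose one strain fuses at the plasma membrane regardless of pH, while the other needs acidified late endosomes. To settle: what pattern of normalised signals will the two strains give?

I'll start with the solvents, since they could stress cells or damage envelopes. A 1:1000 dilution gives 0.1%, roughly 25 mM methanol or 14 mM DMSO. HeLa cells generally tolerate several times that for seven hours, and envelope disruption takes far more. To mimic the predicted contrast, two different solvents would each have to remove most of one strain's signal while sparing the other's. That is implausible, although I'd put matching solvent in the mock wells.

Next I'll compare the rates. At ordinary working concentrations, monensin collapses pH gradients within minutes, and bafilomycin lets endosomes neutralise over minutes to tens of minutes. Thirty minutes of pretreatment should suffice, and continuous exposure prevents recovery. Entry takes roughly an hour, leaving several hours for reporter expression. At a multiplicity of, say, 0.1, only about 5% of infected cells receive multiple infectious units, so saturation won't hide inhibition.

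Could monensin's disruption of Golgi traffic lower both signals? It can impair spike delivery and virus release, but luciferase expression needs neither. Progeny emerge at roughly five to seven hours, too late for a second round to contribute much. Reduced early cell fusion or translation might trim the signal, but probably much less than an entry block would.

I therefore expect the strain that fuses at the plasma membrane to stay near its mock value, or modestly below it, with both drugs. The late-endosome strain should fall sharply with both, to roughly a tenth of mock or less at fully effective doses, indicating its greater reliance on acidification.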